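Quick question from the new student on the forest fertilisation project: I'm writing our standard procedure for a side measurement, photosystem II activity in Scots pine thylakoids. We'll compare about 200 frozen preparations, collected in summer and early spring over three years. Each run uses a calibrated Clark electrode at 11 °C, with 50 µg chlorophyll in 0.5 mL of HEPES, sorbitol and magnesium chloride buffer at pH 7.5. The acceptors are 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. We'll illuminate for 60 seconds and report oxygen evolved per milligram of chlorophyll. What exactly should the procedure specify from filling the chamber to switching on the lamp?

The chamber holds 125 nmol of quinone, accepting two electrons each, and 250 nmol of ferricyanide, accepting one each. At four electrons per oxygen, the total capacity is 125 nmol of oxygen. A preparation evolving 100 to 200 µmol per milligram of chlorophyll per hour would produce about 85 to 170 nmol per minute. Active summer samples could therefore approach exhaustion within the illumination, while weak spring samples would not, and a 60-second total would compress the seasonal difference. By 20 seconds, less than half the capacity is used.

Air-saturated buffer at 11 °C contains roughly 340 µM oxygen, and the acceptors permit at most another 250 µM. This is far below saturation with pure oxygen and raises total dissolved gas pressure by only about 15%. When the lamp comes on, photosystem II releases oxygen while any electrons reaching photosystem I can reduce the oxygen already dissolved. The electrode sees only the difference. Bubbles are therefore a lesser concern than whether that 340 µM feeds a competing reaction, which dark subtraction could not correct.

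The acceptors might be expected to prevent this, and no capacity calculation predicts otherwise. The exception is an empirical one: pine thylakoids tend to keep consuming oxygen with both present, so strongly in early spring that the net trace falls. Comparing aerated and purged aliquots would expose it. Choosing an early window cannot rescue an aerated spring sample, because uptake starts with the light. Removing oxygen restricts that uptake without hindering water splitting, provided the oxygen added with the membranes goes too.

Fill the chamber with 11 °C buffer and acceptors, and purge with nitrogen to zero. Add thylakoids in darkness, purge roughly ten seconds more to regain zero, then seal without bubbles and illuminate promptly. Because acceptor depletion and renewed uptake could both flatten the trace, report the early linear slope with the 60-second yield.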